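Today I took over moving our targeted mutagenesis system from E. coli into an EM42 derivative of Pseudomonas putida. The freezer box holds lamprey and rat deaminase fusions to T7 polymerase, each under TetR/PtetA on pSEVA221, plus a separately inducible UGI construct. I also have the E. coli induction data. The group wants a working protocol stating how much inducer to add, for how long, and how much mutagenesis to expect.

A dose and a duration only mean something if the promoter starts off. I am tempted to allow for a little extra leak, but this cassette can be virtually constitutive in this lineage, even on a low-copy vector. My working expectation should be about 1-fold induction.

I cannot treat that as settled. It rests on a single cassette, lineage and dose, and experience elsewhere is mixed. Other Tet constructs, some sharing the name, are inducible in P. putida.

My first job is therefore to put GFP into our exact cassette and backbone. I will run both hosts through the cytometer at zero, one and two hours, with no anhydrotetracycline and with 0.5 µM. I need empty-vector cells because my untreated sample may already glow. From the medians I will take (induced − empty)/(uninduced − empty).

Separated peaks would justify a titration. Bright, superimposed peaks and a ratio near one would mean that the protocol must count mutagenesis from plasmid entry. That suits continuous evolution, but anyone needing a pulse would need a different or retuned regulator. I will also test the UGI switch by measuring mutagenesis with and without its own inducer.

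Without dose control, I can still choose the deaminase and repair background. Lamprey should give around one mutation per selected clone with uracil-DNA glycosylase intact and a few dozen without it, while rat gives around one without it. UGI mimics the deletion. I must not present those figures as population averages.

For calibration, I will flank pyrF with a T7 promoter and terminator, then divide counts on uracil plus 5-fluoroorotic acid by counts on uracil alone, correcting for dilution. Each repair background needs a polymerase-only control, since polymerase itself can raise resistance. Rifampicin plates will give a rough off-target check. Finally, I will sequence the target and the downstream region, because one terminator may not contain the mutations.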